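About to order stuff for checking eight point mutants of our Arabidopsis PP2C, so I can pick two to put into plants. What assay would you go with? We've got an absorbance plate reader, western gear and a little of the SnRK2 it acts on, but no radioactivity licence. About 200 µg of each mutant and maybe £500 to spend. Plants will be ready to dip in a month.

I'd rank all eight by malachite green assay with a phosphothreonine peptide, then test the best three or four on your SnRK2. Reagent, a stock peptide and Phos-tag acrylamide should roughly fit £500, but get quotes.

1. In week one, titrate WT from about 5 to 200 ng in 50 µl of 50 mM Tris pH 7.5, 10 mM MgCl2 and 100 µM peptide. Incubate for 5 to 30 minutes at 30 °C, develop and read near 630 nm against phosphate standards. Desalt any protein stored in phosphate, and use fresh plastic.
2. In week two, compare mutants in triplicate within the linear range, including no-enzyme and EDTA controls.
3. In week three, run a time course with the shortlist, using about 50 to 100 ng of SnRK2 per lane, and follow the shift by Phos-tag western against its tag. Check first that WT gives a visible change, and autophosphorylate the kinase with cold ATP if needed.

pNPP is a cheaper fallback if you only need to spot likely dead enzymes. Confirm any you plan to use as a dead control with a long incubation on SnRK2, since small substrates may miss residual activity on the kinase. If the mutations target kinase docking or ABA receptor binding, the peptide may miss them, so test all eight on SnRK2, adding a PYL and ABA for receptor mutants.

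Start cloning all eight into your binary vector now, so the winners are already in Agrobacterium when the plants are ready.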